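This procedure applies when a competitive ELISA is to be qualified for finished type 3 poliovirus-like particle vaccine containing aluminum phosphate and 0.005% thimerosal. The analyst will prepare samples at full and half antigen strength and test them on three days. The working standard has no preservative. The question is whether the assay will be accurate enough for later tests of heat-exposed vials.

Even unheated, this thimerosal-containing vaccine gives a lower top plateau and a different slope, so the working standard may exaggerate its potency.

1. Run both strengths and antigen-free placebo as dilutions with and without thimerosal, because reduced placebo signal identifies interference.
2. If there is interference, try unstressed vaccine of the same composition as the reference, since fixing plateaus and slope presumes a common shape.
3. Label results as relative, because existing damage in that reference goes uncounted.
4. Qualify the assay only with 80–120% recovery and a relative standard deviation within 20%.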